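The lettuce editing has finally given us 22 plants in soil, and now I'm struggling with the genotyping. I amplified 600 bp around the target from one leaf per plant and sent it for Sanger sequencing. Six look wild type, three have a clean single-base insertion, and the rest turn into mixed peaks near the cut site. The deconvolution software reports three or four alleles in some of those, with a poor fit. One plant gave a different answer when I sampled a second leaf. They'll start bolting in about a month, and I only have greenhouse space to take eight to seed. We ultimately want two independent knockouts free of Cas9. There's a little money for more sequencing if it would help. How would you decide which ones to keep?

I'd keep the three clean insertion plants and use amplicon deep sequencing to choose the other five. A single-base insertion shifts the frame, and those three may already be homozygous, although a large deletion on the other chromosome can give the same trace. Lettuce is diploid, so extra alleles and disagreeing leaves suggest chimerism or ongoing editing, and those leaf genotypes may not be inherited.

1. Drop the six wild types. From each of the other 16, pool punches from three or four young leaves around the shoot tip, which better represent the future flowering stem.
2. Send a 200 to 280 bp amplicon this week, aiming for at least 5,000 reads per plant. If that is too costly or slow, Sanger sequence two young leaves separately, with a good wild-type trace for deconvolution.
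3. Rank plants by their frameshift fraction. Two frameshift alleles near 50% each is ideal, followed by chimeras with over about 80% frameshifts. Avoid abundant wild-type or in-frame alleles.
4. Make sure the eight come from several different explants, since shoots from one callus may be clones. Identical insertions can be independent events, but two different alleles make a stronger case.
5. Break ties on vigor and, if you can measure it, low T-DNA copy number.

Bag the heads and let them self. One T-DNA locus gives about a quarter Cas9-free progeny, while two unlinked loci give one in sixteen. Sow about 48 per family in plug trays, starting with your best four, and screen by PCR for Cas9 and a second T-DNA region, with an endogenous control. Sequence the negatives, whose traces should now be easy to read, and keep homozygous frameshifts from two independent families. If you only find heterozygotes, self once more.

Fresh lettuce seed can be dormant, so chill it moist for three days and germinate at 18 to 20°C in the light.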